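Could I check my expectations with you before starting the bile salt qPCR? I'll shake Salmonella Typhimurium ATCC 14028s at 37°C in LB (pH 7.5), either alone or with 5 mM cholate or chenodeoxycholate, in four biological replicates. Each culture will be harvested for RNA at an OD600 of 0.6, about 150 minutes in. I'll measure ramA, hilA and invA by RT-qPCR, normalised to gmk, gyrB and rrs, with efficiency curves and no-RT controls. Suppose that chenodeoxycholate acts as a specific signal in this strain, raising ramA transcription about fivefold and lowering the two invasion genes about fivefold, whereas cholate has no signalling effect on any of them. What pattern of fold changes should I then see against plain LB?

The main question is whether 5 mM bile salt could alter these transcripts independently of signalling. Chenodeoxycholate is the more hydrophobic detergent, so membrane stress or slower growth could add to its apparent effect, and invasion genes are sensitive to growth phase. However, Salmonella tolerates considerably higher bile salt concentrations, both salts should remain dissolved at pH 7.5, and harvesting at the same OD600 largely matches growth state. Mimicking or erasing a fivefold change would take a substantial physiological disturbance, which is unlikely if all cultures reach harvest at about the same time.

A second consideration is whether hilA and invA are expressed enough for repression to be seen, since they peak later in growth and are favoured by lower aeration. Shaken LB at an OD600 of 0.6 should nevertheless give readily measurable transcripts, and a fivefold fall adds only about 2.3 cycles. The no-RT controls will show whether that approaches background. Normalisation is also unlikely to mislead, because all three reference genes would have to shift severalfold together.

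The expected pattern therefore follows the proposed signalling. Relative to plain LB, chenodeoxycholate should give about fivefold more ramA, with hilA and invA each at about 0.2 times the control. At near-perfect efficiency, these correspond to ΔΔCt values of roughly −2.3 for ramA and +2.3 for the invasion genes. Cholate should leave all three close to onefold. The exposure of about 150 minutes is ample for these short-lived transcripts to reach their new levels.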